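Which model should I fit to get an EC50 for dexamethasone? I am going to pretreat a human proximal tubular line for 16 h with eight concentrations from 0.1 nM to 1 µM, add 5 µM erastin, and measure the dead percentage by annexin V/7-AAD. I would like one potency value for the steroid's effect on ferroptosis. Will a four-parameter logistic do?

It may, but you need a separate curve for each erastin exposure time. In at least one line like yours, 1 µM dexamethasone increases death over vehicle at 16 h and decreases it at 24 h. Your curve could therefore rise or fall depending on the harvest, and pooling harvests could flatten it.

Run the whole dilution series twice from the same plating. Stain one set when erastin begins killing and the other when vehicle-pretreated cells are extensively dead. Give each its own solvent-matched vehicle and no-erastin controls, and confirm that 1 µM ferrostatin-1 and 50 µM deferoxamine each rescue. Do this with three independent platings.

At each time, plot death minus vehicle death against log concentration. Fit the logistic only where the response is monotonic and reaches plateaus. If the direction does not reverse, add a third harvest, sooner if you found only protection and otherwise later.

Report each EC50 with its hour and direction, and drop the plan for a single overall potency.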